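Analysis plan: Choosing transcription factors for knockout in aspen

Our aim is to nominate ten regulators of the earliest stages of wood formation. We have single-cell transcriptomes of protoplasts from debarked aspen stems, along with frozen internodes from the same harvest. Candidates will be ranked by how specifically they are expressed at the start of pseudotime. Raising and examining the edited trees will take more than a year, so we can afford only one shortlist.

The ranking depends on the root. We will not set it by peak WOX4, PXY and PIN1, because debarking removes most initials and can leave ray parenchyma highest for all three. Our supposed early regulators would then be genes of differentiating rays. Hybridizing a few probes could reinforce the error, as rays extend to the cambium.

1. We will sequence laser-microdissected rays, vessels and fibers from the stored internodes, in triplicate.

2. Endpoint labels will require agreement between whole-transcriptome correlation and the number of upregulated genes shared with a reference (at least twofold, adjusted P below 0.05).

3. Working backward from those endpoints, we will seek distinct ray and fusiform origins with high meristem gene expression, and compare the ordering with serial tangential sections.

4. We will then rank factors within each lineage, excluding any lineage whose direction is unresolved.

Reports of this reversal are mixed, and its frequency is unknown. Before ordering constructs, the analyst must check whether our WOX4-rich cluster actually matches rays. Early-cell labels will remain hypotheses without lineage tracing.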